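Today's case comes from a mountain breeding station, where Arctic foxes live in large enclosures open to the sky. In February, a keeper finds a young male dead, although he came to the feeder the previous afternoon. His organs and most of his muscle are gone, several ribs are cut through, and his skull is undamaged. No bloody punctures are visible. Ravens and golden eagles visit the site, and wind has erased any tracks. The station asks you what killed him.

You will want to hunt for wounds, but birds can strip a fox within hours, wounds included. So begin with his mouth, before anyone shifts or skins the head. A fox seized by an eagle may bite back and die holding feathers.

Note whether the jaws are shut, since material behind closed teeth is less likely to have arrived after death. Then search the teeth, cheeks, tongue and throat. Photograph any feathers, lift them out with clean forceps, and keep them dry in their own envelope for identification. They could, after all, be a raven's.

Next, swab the wound edges for DNA and skin the head, nape and shoulders, looking for talon holes surrounded by bleeding. His undamaged skull does not clear the eagle. Nor do those ribs convict a mammal, because eagles can cut ribs while feeding.

Talon wounds that bled let you report eagle predation. Eagle feathers in the mouth make it probable, provided nothing implicates another killer. With feeding damage alone, say undetermined. This rule rests on little evidence, so check any camera footage too.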